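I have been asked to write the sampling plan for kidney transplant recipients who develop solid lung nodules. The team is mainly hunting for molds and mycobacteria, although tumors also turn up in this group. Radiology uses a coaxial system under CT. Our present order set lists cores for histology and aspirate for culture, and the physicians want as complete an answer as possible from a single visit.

These specimens come from a patchwork of dead tissue, inflammation, and sometimes tumor. The gun cuts a few slivers, and suction then picks up loose material that those slivers may not represent. If I culture all of it, nobody will look there for cancer. My main change will be a cell block. It is less sensitive than cores, but having both could remove about half the misses.

I will start with two or three cores in 10% formalin, with organism stains to catch infections that do not grow.

Next, the radiologist will take out the gun, connect a 10 mL syringe to the introducer, and aspirate before pulling out. I want this attempted after unsuccessful coring too, provided the patient is stable. Bleeding can enlarge the apparent target, and blood and necrosis obscure cells, so position needs checking against the first images.

I need sterile, unfixed portions for a mycobacterial/fungal bottle, if our laboratory accepts one, and for tuberculosis PCR wherever that disease is plausible. Suspected bacterial infection adds an anaerobic bottle. Everything left goes into formalin for paraffin embedding, regardless of how the cores look. No best split is known, so I will ask both laboratories for their minimum volumes.

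I will treat cancer in either preparation as positive. A worrying nodule still needs pursuing after benign pathology or a positive culture, since cancer and infection coexist. Negative microbiology will not exclude infection either.

The evidence is thin for our patients, especially those with ground-glass lesions. Extra cores or culturing a fresh core remain reasonable, and any added risk of pneumothorax or bleeding is unmeasured. I will log complications and each specimen's result, then settle diagnoses by surgery, repeat biopsy, microbiology, or about two years of follow-up. Our gain will be cancers detected solely in the block divided by all confirmed cancers, with inadequate samples scored as misses.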